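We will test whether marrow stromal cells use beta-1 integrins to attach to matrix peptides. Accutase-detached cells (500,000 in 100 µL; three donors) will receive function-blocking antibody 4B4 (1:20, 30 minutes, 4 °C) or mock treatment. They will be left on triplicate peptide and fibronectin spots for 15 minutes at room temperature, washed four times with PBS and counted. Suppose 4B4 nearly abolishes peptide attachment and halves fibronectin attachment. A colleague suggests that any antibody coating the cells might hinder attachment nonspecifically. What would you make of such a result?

The colleague's suggestion requires bound antibody to obstruct adhesion regardless of its target. An IgG is roughly 10 to 15 nm across and sits only where its antigen is, so 4B4 decorates beta-1 integrins without forming a continuous coat. To nearly abolish attachment through another receptor, it would have to obstruct almost all of that receptor's contacts, which is unlikely. Continued attachment to fibronectin also shows that treated cells can still adhere, although a stronger substrate could conceal a modest general impairment.

The antibody could also bring preservative or cause clumping. If the stock contains about 0.1% azide, a 1:20 dilution gives roughly 0.005%, too little to plausibly abolish attachment after a brief cold exposure. Clumping would be visible, and cultured marrow stromal cells have little Fc receptor to encourage it.

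The remaining steps are shared with the mock sample. Accutase may trim surface proteins, chilling slows adhesion, and PBS washes strip weakly held cells, especially if divalent cations are absent. These can turn a partial weakening into an almost complete loss of counted cells, but cannot create the difference between treatments.

The result would therefore indicate that rapid attachment to the peptides depends largely on beta-1 integrins. Partial inhibition on fibronectin is expected, since alpha-V integrins with other beta chains can supplement alpha-5 beta-1. An isotype-matched antibody against another abundant surface protein, such as HLA class I, would answer the colleague directly, whereas a non-binding isotype control would not test coating. The alpha partner and direct binding to the peptides would remain to be established.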